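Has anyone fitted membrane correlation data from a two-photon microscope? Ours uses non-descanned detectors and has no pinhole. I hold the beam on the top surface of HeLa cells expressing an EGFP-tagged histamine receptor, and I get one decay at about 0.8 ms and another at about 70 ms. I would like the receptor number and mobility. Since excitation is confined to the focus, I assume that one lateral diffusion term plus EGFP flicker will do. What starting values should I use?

That fit risks giving you too large a dark fraction and too many surface receptors. A two-photon focus is still over a hundred times deeper than the membrane. Receptor moving on internal membranes can therefore supply your 0.8 ms decay, with no free EGFP involved.

Use G = (1/N)·[1 − T + T·exp(−τ/τT)]·[(1 − f)·A + f·B] + G∞, where A = 1/(1 + τ/τslow) covers the surface and B = 1/[(1 + τ/τfast)·√(1 + τ/(s²·τfast))] covers the interior. Seed the diffusion times with your observed values. Seed τT at 5–10 µs and confine it to microseconds, although T may prove small. Calibrate s, the focal length-to-width ratio.

Then change the observation volume, which is the real test. Lacking a pinhole, underfill the objective to enlarge the focus, recalibrate, and keep peak intensity similar. Diffusion times grow, whereas flicker times hardly move. Keep your flicker model if the fast time is unchanged.

For two-photon excitation, use D = w₀²/(8τD), with w₀ the beam's 1/e² intensity radius.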